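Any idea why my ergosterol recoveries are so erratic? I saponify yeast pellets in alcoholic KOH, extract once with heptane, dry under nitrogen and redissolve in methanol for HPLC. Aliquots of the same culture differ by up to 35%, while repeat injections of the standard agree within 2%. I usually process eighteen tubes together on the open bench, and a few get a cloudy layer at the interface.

The likeliest cause is the single extraction, with emulsions trapping variable amounts of ergosterol. Cool the tubes, add about 1 mL water per 3 mL alcoholic KOH, and extract three times with heptane, vortexing for a fixed time. Spin for five minutes at 2,000 g and pool the clear upper layers. Saturated NaCl helps with stubborn interfaces.

Next come light and oxidation while tubes wait. Wrap them in foil, work in sixes and stop the nitrogen as soon as they're dry. Residues can also dissolve slowly in methanol, so vortex and warm briefly.

To tell these apart, re-extract the leftover lower phases. If the low samples yield most, it's extraction, whereas losses following processing order suggest degradation. Adding cholesterol before saponification corrects for extraction losses, but read it near 205 to 210 nm, since it's invisible at 282.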